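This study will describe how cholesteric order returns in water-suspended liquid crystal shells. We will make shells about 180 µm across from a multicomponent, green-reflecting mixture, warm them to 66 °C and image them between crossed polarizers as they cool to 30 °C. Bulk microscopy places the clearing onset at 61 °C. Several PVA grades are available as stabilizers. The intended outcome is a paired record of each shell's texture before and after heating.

Because the program crosses clearing and returns, both aqueous phases will contain 5 wt% PVA of 99+% hydrolysis (85–124 kg/mol), dissolved at 90–95 °C. The customary 87–89% grade is more surface-active, but its shells can rupture within seconds of re-entering the cholesteric phase, which would eliminate the paired observations.

We will first run a small aliquot through the entire program, approaching clearing at 0.3 K/min and recording video before cooling begins. Survival will be the intact count after cooling divided by the intact count before heating. A count at 66 °C cannot establish survival. This pilot is necessary because support for the grade choice is qualitative and limited to one mixture family.

Videos will be scored for evenly rising birefringence, associated with survival, or isolated bright islands, associated with rupture. Any losses will prompt a check of the PVA grade in both phases before any ramp changes.

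We expect tangential anchoring up to clearing and a slowly reorganizing fan texture afterward. Integrity and optical uniformity will therefore be reported separately.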